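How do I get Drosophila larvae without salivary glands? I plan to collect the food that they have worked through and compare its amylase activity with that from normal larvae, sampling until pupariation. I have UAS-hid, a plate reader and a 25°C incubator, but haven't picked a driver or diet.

Best answer: Be careful about letting a catalogue label decide which cells die. "Specific" covers only the tissues and stages inspected, and unnoticed populations come along too. Cell sorters meet this when an astrocyte marker also collects dim material carrying neuronal and vascular RNA.

Your unnoticed cells could be ones that the larva needs. AB1, C147, T155 and 34B give no surviving larvae with hid, probably for that reason, so you would have nothing to sample.

Use GawB-derived hsp70-Gal4 and omit the heat shock, because it is already active in the glands. Rear at 25°C, never reaching 30°C, on fresh, moist paste of about equal parts yeast and water. Include nuclear GFP and confirm gland loss at each stage you sample, since its exact timing is unknown.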